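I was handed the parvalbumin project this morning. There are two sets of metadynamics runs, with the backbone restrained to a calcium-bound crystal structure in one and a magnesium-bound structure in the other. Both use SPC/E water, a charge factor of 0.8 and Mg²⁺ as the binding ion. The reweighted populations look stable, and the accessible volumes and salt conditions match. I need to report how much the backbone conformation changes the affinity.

Seeing both metals named makes me check the charges, since 0.8 can shortchange Ca²⁺ binding by some 3 kJ/mol at a carboxylate. If I were ranking the metals, I would calibrate each on acetate first. But calcium only describes where one backbone came from. The simulated ion is always magnesium, for which 0.8 is acceptable, so I will keep the parameters. The volume and activity terms cancel. I will calculate −RT ln(Pbound/Punbound) for each set, subtract, and report the difference and its uncertainty as the effect of conformation.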